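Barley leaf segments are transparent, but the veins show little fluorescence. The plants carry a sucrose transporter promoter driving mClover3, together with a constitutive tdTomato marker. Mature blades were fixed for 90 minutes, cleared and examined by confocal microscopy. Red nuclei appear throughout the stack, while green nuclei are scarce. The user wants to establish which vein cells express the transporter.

The preparation may have removed the green signal. Bright tdTomato does not exclude this, since each protein has its own fixation requirement for surviving ClearSee. In rice blades, 90 minutes protects tdTomato, mKOκ and mTurquoise2, but mClover3 requires both scraping and three hours.

To diagnose the fault, divide a known positive leaf into live scraped, freshly fixed and cleared pieces. Image them at equal depth and settings, with wild type for background. Shallow nuclei that are bright alive and faint after clearing indicate processing loss.

To correct it, start with fresh tissue:

1. Scrape the wet adaxial face two or three times with a razor.
2. Put 5 mm pieces in freshly prepared 4% formaldehyde containing 0.1% Silwet L-77.
3. Hold them under vacuum for three hours at room temperature, venting and reapplying it five times at first and every 15 minutes thereafter.
4. Rinse twice in phosphate-buffered saline, then clear.

These conditions are provisional for barley, so repeat the diagnostic check. Avoid substituting mNeonGreen, which neither scraping nor overnight fixation adequately protects in rice.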